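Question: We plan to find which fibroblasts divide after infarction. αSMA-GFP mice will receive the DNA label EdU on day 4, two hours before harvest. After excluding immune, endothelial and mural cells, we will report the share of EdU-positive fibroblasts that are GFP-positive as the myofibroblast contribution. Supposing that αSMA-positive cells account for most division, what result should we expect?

Model answer: The calculation credits a population only with the members that carry its label. Wherever labelling is incomplete, the activity of the unmarked members is attributed to someone else. A mouse lineage-tracing line that misses the rear of one hindbrain segment, for instance, makes neurons born there seem to originate elsewhere.

Here the gap is in time. On day 4, only about 20% of αSMA-positive cells show GFP, probably because the reporter trails the protein. Unless division strongly favours that minority, most EdU-positive cells will be dark, wrongly suggesting that αSMA-negative fibroblasts drive the expansion.

Although nearly 90% of green cells contain αSMA, the early dark fraction is not an αSMA-negative population. Multiplying by five is no cure, since the green cells may be unrepresentative. EdU detection already involves fixation and permeabilization, so add an αSMA antibody and classify cells by the protein, excluding green cells from the negative group. GFP becomes reliable by day 10, but that harvest would describe a different phase of division.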